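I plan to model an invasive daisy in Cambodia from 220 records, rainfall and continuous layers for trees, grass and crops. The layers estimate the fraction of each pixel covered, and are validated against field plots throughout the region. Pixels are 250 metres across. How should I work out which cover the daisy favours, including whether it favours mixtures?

Continuous land cover scores do raise a question, since a number shaped by something incidental can create a false preference. Consensus layers, built by merging classified maps, reflect agreement as well as cover. A species living where those maps conflict can seem to avoid nearly every class, which is why their users should check whether suitable sites have low maximum class values.

That requires map agreement to be part of the number. Yours are validated cover fractions, so a pixel with no dominant class really is mixed, and you need no certainty check.

Fit the model as usual and plot suitability against each fraction, reading the values as cover. If suitability peaks where several types share a pixel, report an association with mixed cover at the 250-metre scale.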